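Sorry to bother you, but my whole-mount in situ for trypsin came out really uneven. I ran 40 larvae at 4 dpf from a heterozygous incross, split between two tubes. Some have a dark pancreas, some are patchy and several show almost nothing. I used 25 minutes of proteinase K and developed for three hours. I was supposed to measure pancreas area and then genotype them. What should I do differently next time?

My best bet is uneven permeabilization or reagent access, which is common at 4 dpf and would explain the patchiness. However, about a quarter of your larvae should be homozygous mutants, so the nearly blank ones could be your phenotype. Before repeating, photograph and genotype this batch individually, noting the tube. If weak staining tracks with genotype, it is probably biological. If wild types are also patchy, or one tube is worse, there is a technical problem. I wouldn't use this run for area measurements.

Next time, fix stage-matched larvae overnight at 4°C in fresh 4% PFA and store them in methanol at least overnight at -20°C. Titrate proteinase K on wild types first, trying 10 µg/ml for 30, 45 and 60 minutes at a consistent room temperature. At that concentration, 25 minutes may be too short, although batches vary. Choose the time that gives even staining with intact tissue, and postfix for 20 minutes.

Poor mixing is the next suspect. Use 10 to 15 larvae per tube with about 1 ml for digestion and washes, and rock gently so they never clump. Keep them well covered with probe overnight at 65 to 70°C. Mesh baskets in a shared bath are even better, since every larva gets identical timing. Your dark specimens show that the probe and detection reagents work.

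Develop in a multiwell dish in the dark, check every 20 to 30 minutes, and stop everything together when a wild-type control is clearly stained. Trypsin is abundant, and overdevelopment inflates the apparent area. Image right side up in a consistent orientation, measure blind, then genotype. Around 60 larvae should give you 15 mutants.

If staining stays uneven, try HCR or cross in an exocrine reporter such as ela3l:GFP. Should only the mutants stay blank, check histology to distinguish a missing pancreas from one that fails to express trypsin.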